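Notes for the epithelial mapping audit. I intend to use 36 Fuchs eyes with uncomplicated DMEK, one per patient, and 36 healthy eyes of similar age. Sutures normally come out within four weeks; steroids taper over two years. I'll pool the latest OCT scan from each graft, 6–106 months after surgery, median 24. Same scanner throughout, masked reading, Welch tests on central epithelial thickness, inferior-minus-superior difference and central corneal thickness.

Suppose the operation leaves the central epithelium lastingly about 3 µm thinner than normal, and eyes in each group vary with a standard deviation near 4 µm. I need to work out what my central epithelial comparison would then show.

Epithelial mapping was developed on corneas with a smooth tear film and a distinct boundary at Bowman's layer. Fuchs oedema and subepithelial scarring can blur that boundary. However, oedema has usually cleared six months after uncomplicated DMEK, and erasing the effect would require an average error of 3 µm across the group. Occasional scarred eyes, recognisable on reading, are unlikely to produce that. Averaging many measurements also allows mean differences below the scanner's axial resolution to be detected.

Pooling scans from 6 to 106 months could mislead if the thinning faded or depended on treatment. Here it is assumed to be lasting, and sutures are long gone. About half the eyes may still receive steroids, but a tapering dose is unlikely to shift the group mean by several micrometres.

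With 36 independent eyes per group, the standard error is 4 × √(2/36), or 0.94 µm. The comparison should therefore show central epithelium about 3 µm thinner after DMEK, with a 95% confidence interval of roughly 1.1 to 4.9 µm, t near 3.2 on about 70 degrees of freedom, and p near 0.002. Power at a two-sided 5% level is about 88%, so a significant result is likely, with roughly one chance in eight of missing it.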